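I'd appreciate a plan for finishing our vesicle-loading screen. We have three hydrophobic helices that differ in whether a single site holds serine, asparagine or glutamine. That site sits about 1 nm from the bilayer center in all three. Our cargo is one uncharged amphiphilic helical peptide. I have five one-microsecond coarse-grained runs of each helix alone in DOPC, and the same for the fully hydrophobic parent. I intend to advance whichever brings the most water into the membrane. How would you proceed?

A quick reading of water counts can wrongly eliminate a helix whose polar residue lies deeper than those of its competitors. Close to the midplane, such a residue lowers the barrier by reducing tail density, with little water to show for it. That problem requires a difference in depth, however, and your site is about 1 nm from the center in every design. You are comparing side chains at one depth, so go ahead with ranking by water.

First, make sure that all four systems use identical bilayers and conditions. View the trajectories and reject any design that slips out of its membrane-spanning state. Leave the initial settling period out of your averages.

Second, count the water beads in each frame that lie both within 2.5 nm of the helix in the membrane plane and within 2.0 nm above or below the bilayer center. Average over time to get one value per run.

Third, combine the five values for each helix into a mean and standard error. Subtract the parent's mean from each design's mean, carrying both errors through. This excess water is your score.

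Fourth, split the count by leaflet. Your polar site is nearer one surface, and a change on that side may be easier to see by itself.

Fifth, advance the design with the highest score. If its lead is comparable to the replica error, extend the runs or keep the runner-up too.

Finally, test the choice with your cargo present, since the evidence for these screens is thin and agreement between laboratories is uneven. A crossing free-energy profile is the direct test. As you have just one cargo, you can more cheaply compare its transmembrane free energy relative to its adsorbed state beside each helix. That difference tracks the barrier linearly for a fixed peptide, though it cannot be used to compare different cargoes.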